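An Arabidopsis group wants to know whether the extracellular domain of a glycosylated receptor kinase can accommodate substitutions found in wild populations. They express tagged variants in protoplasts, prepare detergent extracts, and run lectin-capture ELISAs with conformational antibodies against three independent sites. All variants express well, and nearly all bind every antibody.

**1. Does this establish that the fold tolerates the substitutions?**

No. Extraction and capture may change epitope exposure or select molecules, concealing defects visible in membrane-associated protein.

**2. What should they measure next?**

They should repeat the titrated panel by flow cytometry on fixed, permeabilized protoplasts, including variants that passed. In both formats, they calculate 100 × (variant − mock)/(wild type − mock) and flag variants with all antibodies below 50%.

**3. Must the formats disagree?**

No. Evidence for large gaps is limited, and neither assay is definitive. Reproducible disagreements need an independent check, such as surface delivery.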